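**Assessing canonical Wnt activation by β-catenin immunofluorescence**

In CCD-18Co human intestinal fibroblasts, 48 hours of 10 ng/mL TGFβ1 in low serum raises both nuclear and cytoplasmic β-catenin without activating canonical Wnt transcription. TOP/FOP reporter activity does not rise, and AXIN2 mRNA falls. Scoring nuclear intensity alone would have you report activation wrongly. Dephosphorylated "active" β-catenin and LEF1 and TCF7 mRNA also rise, so they cannot confirm activation either.

The receptor FZD8 contributes to the rise in active β-catenin. Why the extra nuclear protein fails to drive TCF/LEF transcription is unknown. It may still act through other partners, since the β-catenin/CBP inhibitor ICG-001 lowers TGFβ-induced collagen I. However, ICG-001 also lowers baseline collagen I, so its effect may be independent of TGFβ.

Use the nuclear:cytoplasmic ratio, which cancels a proportional rise across the cell. In CCD-18Co cells, TGFβ and pathway activation by APC knockdown both brighten nuclei, but APC knockdown raises the ratio while TGFβ lowers it slightly. Nuclear intensity alone is still right when you only need to know how much β-catenin the nucleus holds.

One way to measure the ratio is to outline nuclei with DAPI and cells with a whole-cell stain, treating the cell minus its nucleus as cytoplasm. Take backgrounds from secondary-only controls and calculate:

**ratio = (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background)**

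Compare treatment with vehicle, paired by experiment.

Results on this TGFβ response differ between labs, so check it in your own cells. Compare vehicle, TGFβ and CHIR-99021 (5 µM), a positive control for transcription, in identical serum. Measure nuclear intensity, the ratio and AXIN2 mRNA at 48 hours and at an early time, such as 6 hours, to catch transient activation. As the ratio's positive control, compare APC knockdown with non-targeting siRNA at 48 hours.

- If CHIR-99021 fails to raise AXIN2, or APC knockdown fails to raise the ratio, troubleshoot before trusting a negative.
- If TGFβ raises AXIN2, treat activation as likely whatever the ratio shows, and confirm with TOP/FOP.
- If both controls work while TGFβ raises neither the ratio nor AXIN2 despite brighter nuclei, report accumulation without detectable canonical activation.

The pattern is not established for other doses, cell types or intact tissue, but the ratio is cheap to add wherever you can outline cells. Report it beside both compartment intensities, and confirm with AXIN2 or TOP/FOP before calling brighter nuclei canonical Wnt activation.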